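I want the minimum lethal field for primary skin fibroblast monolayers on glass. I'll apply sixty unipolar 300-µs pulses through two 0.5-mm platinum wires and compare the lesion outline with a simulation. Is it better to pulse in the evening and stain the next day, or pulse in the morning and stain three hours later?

The overnight schedule gives an injured system time to repair, and repair makes the original damage look smaller. Serotonin in chemically lesioned rat cortex can return to normal over months, probably by fibre regrowth, concealing a lesion that worked.

Carcinoma lesions can shrink by the next day, probably through detachment and repopulation, which exaggerates the field needed to kill. Findings vary between labs, and for fibroblasts this is only a suspicion.

Choose three hours, then verify with separate wells up to 24 hours that lesions are largest then. Also, pulses from about 100 µs upward can cover a thin cathode with bubbles, changing the field unpredictably on either schedule. Try a 1.2-mm cathode, confirm that it stays clear, simulate it, and measure at the thin anode.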